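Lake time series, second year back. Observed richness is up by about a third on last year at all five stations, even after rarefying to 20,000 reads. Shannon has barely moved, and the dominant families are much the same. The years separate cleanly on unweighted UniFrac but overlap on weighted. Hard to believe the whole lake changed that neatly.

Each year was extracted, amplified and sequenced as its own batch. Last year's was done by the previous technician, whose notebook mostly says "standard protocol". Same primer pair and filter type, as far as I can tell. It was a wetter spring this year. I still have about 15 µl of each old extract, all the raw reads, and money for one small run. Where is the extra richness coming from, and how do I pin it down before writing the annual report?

My best bet is a batch effect adding rare, spurious variants. These inflate richness and unweighted UniFrac while barely touching Shannon, and rarefying doesn't remove them.

Reprocess both years' raw reads together with identical trimming, denoising and chimera removal. If the gap survives, inspect the variants unique to this year, considering these causes in order:

1. PCR or sequencing artefacts look like near copies or mosaics of abundant sequences. Check run quality, and check order records for a change of polymerase. Even a higher-fidelity enzyme can make more chimeras, and software misses many of them. Use about 25 cycles.
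2. Contamination or index misassignment brings in taxa from blanks or other projects on the run. Use fresh reagents and unique dual indexes.
3. Harsher extraction adds tough cells such as Firmicutes. Standardise lysis from now on.
4. Real runoff adds distinct soil and stream lineages, probably most near inflows.

Spend the run on both years' extracts from all five stations, amplified together in duplicate at equal input, with blanks and a mock community. Use about 2 µl per reaction and keep the rest. If the enzyme changed, amplify the mock with both and count chimeras against its known sequences.

If the gap closes, it arose in library preparation or sequencing, so report the rerun. If it persists, it is extraction, storage or ecology, and extracting any spare filters from both years together would help separate them. Until then, report stable dominant communities, with the richness increase unconfirmed because year and batch are confounded.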